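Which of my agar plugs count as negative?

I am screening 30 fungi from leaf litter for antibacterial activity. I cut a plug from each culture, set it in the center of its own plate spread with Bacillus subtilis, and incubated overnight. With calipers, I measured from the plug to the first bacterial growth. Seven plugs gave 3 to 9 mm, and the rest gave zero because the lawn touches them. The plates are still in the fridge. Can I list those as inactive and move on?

Best answer: Look at the rest of each lawn first. Your calipers stopped at the first growth, which assumes that inhibition is strongest beside the plug. Bacteria sometimes grow next to an active source yet fail farther out. This is called a paradoxical zone, or Eagle effect. On your plates it would be a collar of growth inside a thin or bare ring, and you would have scored it zero.

Reread the plates now, and repeat any that are patchy or lack controls.

1. Adjust the Bacillus to 0.5 McFarland and swab it evenly to the rim.
2. Prepare several identical lawns with sterile plugs, using agar of the same kind and age. They must grow evenly, and their variation tells you how much thinning to ignore.
3. Follow marked lines from plug to rim. Against the controls, label each stretch as normal, impaired or no growth, and record its start and end distances from the plug's edge.
4. Subtract start from end, totaling complete and partial inhibition separately for each line. A bare ring from 5 to 14 mm would count as 9 mm of complete inhibition.
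5. Flag plates with better growth near the plug than farther away. Note whether the collar is confluent or made of separate colonies, which could be resistant variants.
6. Keep flagged fungi and retest them with fresh inoculum, swabbing in the opposite direction. Real inhibition should return at a similar radius, while a spreading fault follows the swab. A dilution series of culture extract can help confirm an inhibitory compound.

Write "inactive under these conditions" only when the entire lawn matches the controls. For a simple halo with normal growth beyond it, your original reading is fine.

Evidence for this pattern is limited and comes from Streptomyces streak plates, so I cannot say how often fungi produce it. A ring alone would establish neither mechanism nor potency.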